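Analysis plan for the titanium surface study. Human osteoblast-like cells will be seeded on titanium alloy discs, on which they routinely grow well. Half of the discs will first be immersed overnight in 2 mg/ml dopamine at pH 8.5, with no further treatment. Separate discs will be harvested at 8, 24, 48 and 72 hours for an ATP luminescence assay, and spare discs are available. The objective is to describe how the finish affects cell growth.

We will analyze the coated-to-bare ratio of blank-corrected luminescence at each time, because pooling would hide a reversal. We predict a ratio above one at 8 hours and below one over 24–72 hours, since contact with polydopamine can aid attachment but slow division, although the free material is inactive. Spare discs will provide DNA-based counts and EdU labeling. Lower counts and labeling with unchanged luminescence per cell will be interpreted as slower proliferation. Because reports from different laboratories conflict, a pilot will check the reversal and estimate its size.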